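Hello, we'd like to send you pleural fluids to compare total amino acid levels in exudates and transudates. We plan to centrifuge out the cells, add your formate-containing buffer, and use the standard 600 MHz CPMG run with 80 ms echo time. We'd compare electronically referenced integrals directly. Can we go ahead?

One thing needs attention: the material being suppressed is more abundant in one group. Suppressing large molecules also dims the small ones that cling to them, so unequal backgrounds can create a false difference. Exudates contain more protein than transudates, and judging from plasma, I suspect their amino acids will look artificially depleted.

Please amend the analysis to use linewidths, which grow with the signal loss when binding is in fast exchange. We'll run protein-free standards under matching buffer, temperature and apodization. For each sample, we'll take each metabolite's gain in half-height width over its standard, remove formate's gain as the shim contribution, and scale the concentration by about 1 + 0.567 × what is left in Hz.

Since pleural fluid is a new use of that formula, send spare aliquots of both types for methanol extraction. The corrected totals should match those within about 10% before you compare groups.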